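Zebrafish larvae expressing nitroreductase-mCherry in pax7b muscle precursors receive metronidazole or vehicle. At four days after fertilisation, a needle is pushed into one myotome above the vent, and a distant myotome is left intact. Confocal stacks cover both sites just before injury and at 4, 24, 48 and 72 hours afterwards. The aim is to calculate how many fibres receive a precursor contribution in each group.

Begin with the ways mCherry can reach a fibre. Fusion before injury gives P fibres that are already red. Fusion during repair gives F fibres with new, lasting label. Ablation adds a probable third route, in which dying cells release mCherry and U injured fibres take it up without fusing with anything.

The number of fibres ever seen red is therefore R = P + U + F, and the quantity wanted is F = R − P − U. Using R overstates repair, especially when ablation makes F small.

Controls cannot supply U. Vehicle wounds lack the released protein, and intact myotomes lack injured fibres. It must come from following individual fibres.

Assign fibres red in the first stack to P. Assign those newly red at four hours, confined to ablated wounds and subsequently fading, to U. Accept as candidates for F those gaining persistent label from about 24 to 48 hours, adjusting that window to the vehicle wounds. Report all three counts, describing U as probable uptake because the route is inferred from timing and conditions.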